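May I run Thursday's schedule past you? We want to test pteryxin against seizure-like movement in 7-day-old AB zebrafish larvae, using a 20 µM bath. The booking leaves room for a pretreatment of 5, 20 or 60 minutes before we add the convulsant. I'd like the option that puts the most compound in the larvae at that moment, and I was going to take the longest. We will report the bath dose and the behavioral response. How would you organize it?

Take the 60-minute soak. In AB larvae of this age, whole-body pteryxin from a 20 µM bath increases between 5 and 60 minutes, reaching about half the bath concentration. All your options fall within that interval, so the longest gives the most.

Choosing the longest soak becomes risky when the choices extend overnight. With 5 mM sodium valproate, 6–7-day-old AB larvae get to just a few percent of the bath level in the first hour and are down by about two-thirds at 18 hours. Pteryxin in such larvae slips by only about a fifth. Overnight results depend on the lab, so anyone comparing those durations should check drug content and response at both in their own setup. Your pretreatment ends at one hour, so the later loss, whatever drives it, doesn't enter your choice.

For Thursday, I suggest this order:

1. Distribute healthy siblings at random among four groups: solvent alone, pteryxin alone, solvent plus convulsant, and pteryxin plus convulsant. Spread each group across the plate.
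2. Prepare the 20 µM bath, and match its solvent concentration in the control wells.
3. Incubate for 60 minutes at 28.5 °C with the lights off. If you have several plates, offset their starts so that none has to wait for the tracker.
4. Add convulsant or an equal volume of medium, following the order in which you dosed the wells, and record for your normal period.
5. Compare the two convulsant groups to estimate the reduction in seizure-like movement. Compare the other two to see whether ordinary swimming is also affected.
6. Report the strain, age, bath concentration, solvent and soak length with the results.

Book the full hour and go straight to the behavioral experiment.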